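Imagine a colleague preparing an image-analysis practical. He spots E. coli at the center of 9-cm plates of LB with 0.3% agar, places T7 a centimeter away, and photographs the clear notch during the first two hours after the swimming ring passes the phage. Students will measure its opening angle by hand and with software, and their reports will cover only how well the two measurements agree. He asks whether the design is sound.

The customary way to study these notches is on a standard dish, and its weakness is that the dish can end before the pattern has finished developing. When chemotactic bacteria meet virulent phage in rich soft agar, the straight flanks typically bend inward later and meet, while a thin infection continues with the front. Anyone drawing conclusions about lasting clearance or coexistence therefore needs a large plate and about two days.

This practical, however, uses only the first two hours after contact, and its conclusion concerns agreement between two ways of measuring an angle. Nothing is being projected beyond the photograph. Early sector shape is a proper use of a 9-cm plate, and later closure cannot alter the comparison.

He should keep the lighting and camera position fixed, choose frames in which the ring is clear of the wall, and have students fit the same stretch of each flank by both methods. The design is sound, and he should run it on the dishes he has.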